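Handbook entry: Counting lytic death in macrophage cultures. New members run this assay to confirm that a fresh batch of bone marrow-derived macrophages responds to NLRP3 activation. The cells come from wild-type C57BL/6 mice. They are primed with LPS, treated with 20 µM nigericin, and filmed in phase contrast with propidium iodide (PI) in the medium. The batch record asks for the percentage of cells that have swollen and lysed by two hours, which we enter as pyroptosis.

Cell shape can mislead when nigericin is given to macrophages lacking functional gasdermin D (GSDMD). Those cells can look necrotic while their apoptotic caspases are active, probably because the ionophore disturbs osmotic balance. That work calls for 5 mM ATP and for timing a caspase reporter against PI entry. Labs differ on this effect, so check it in a pilot if you take on a knockout project.

The cells in this assay are wild type. Their GSDMD forms pores, and swelling with lysis is the expected pyroptotic response. Use nigericin and score as usual.

1. Seed equal numbers of cells in replicate wells, leaving enough space to see each outline. Crowding makes both swelling and nuclei hard to count.
2. Prime with 100 ng/mL LPS for three hours. Priming raises NLRP3 expression so that the cells can respond.
3. Include 0.1 µg/mL PI in the medium. Intact membranes exclude it, so a bright nucleus marks permeabilization.
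4. Reserve vehicle wells and a detergent well at the same density. These supply the background and the total cell count.
5. Record a baseline, because cells that were already dead should not be credited to the trigger.
6. Add 20 µM nigericin and image every few minutes for two hours. Frequent frames let you see cells swell before any drift out of focus.
7. Count the cells that balloon and take up PI. Requiring both keeps simple rounding out of the tally.
8. Divide that count by the PI-positive count from an equal area of the detergent well, and multiply by 100. This makes batches comparable.
9. Enter the result as pyroptosis, with the vehicle value beside it. High vehicle death points to unhealthy cultures or rough handling, and means the run should be repeated.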